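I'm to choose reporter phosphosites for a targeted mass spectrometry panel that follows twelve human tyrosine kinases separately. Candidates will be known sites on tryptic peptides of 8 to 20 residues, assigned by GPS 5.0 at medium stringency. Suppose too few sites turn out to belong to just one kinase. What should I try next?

My reflex is to tighten the cutoff, but that selects high scorers, and I need exclusive ones. When several rankings have the same favourites, shortening each list discards the entries that made them different.

Here the rankings are kinase models, and their favourites may be heavily studied sites, though that explanation is unproven. I could throw away my useful reporters and decide that no panel is possible.

For GPS 5.0 tyrosine kinases, overlap does rise as the false-positive rate tightens from 15% to 4%, even between distant relatives. So I'll try 15% first. At 15%, 9% and 4%, I'll count kinases whose Jaccard index (intersection over union) with any other reaches about 0.5. I'll check for study bias by asking whether sites listed in more databases attract more kinases at 4%. Lower pairwise overlap need not mean more exclusive sites, so I'll also count usable peptides assigned to just one kinase at each cutoff, take the cutoff that gives the most kinases their own reporters, and let any inseparable kinases share a readout.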